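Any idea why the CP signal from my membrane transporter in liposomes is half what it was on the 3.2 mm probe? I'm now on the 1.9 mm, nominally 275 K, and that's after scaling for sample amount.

My best bet is that the sample is warmer than it was, assuming you're spinning faster on the 1.9 mm. Friction can add 20 to 30 K or more near 40 kHz, so a nominal 275 K could be around 300 K. More fluid lipids and a more mobile protein both weaken CP. The smaller coil should normally give you more signal per milligram, so the loss is worth chasing.

Check the real temperature from the water proton shift against internal DSS, which moves upfield about 0.01 ppm per kelvin. Without DSS, use the lipid chain methylene peak as an approximate reference and compare with your old spectra. Sharper lipid lines and stronger INEPT signals also suggest warming. Then lower the set point in 5 K steps until the water position matches, recording a quick CP at each. If the signal returns, you have your answer.

Next is the CP condition, which gets narrower at faster spinning and won't transfer between probes. Recalibrate the pulses and scan the proton power on the protein itself. At 40 kHz, try about 50 kHz on carbon and 90 kHz on protons, within probe limits, with a 20 to 30% ramp and contact times of 0.5 to 2 ms. If integrals are preserved but peaks are shorter and broader, reoptimise the decoupling and check the magic angle and shims instead.

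Third, there may be less protein in the coil than you think, since pellet mass includes variable water and some material stays in the packing tools. Compare direct carbon spectra with a long recycle delay. If those are also halved, suspect the amount or the probe, and weigh the rotor to check for leaks.

If it's still unclear, run at your old spinning rate and true temperature, then compare labelled glycine on both probes. A proton-optimised 1.9 mm probe can have a less efficient carbon channel, in which case the 3.2 mm remains the better choice for carbon detection.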